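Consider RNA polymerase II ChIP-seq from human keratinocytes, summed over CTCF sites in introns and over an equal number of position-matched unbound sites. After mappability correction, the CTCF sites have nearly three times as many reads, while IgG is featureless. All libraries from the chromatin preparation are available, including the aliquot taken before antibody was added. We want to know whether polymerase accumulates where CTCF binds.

Input counts scale with chromatin recovery b, and ChIP counts with b times capture efficiency e. The raw test-to-control ratio is thus (bt/bc)(et/ec). Recovery alone can contribute two- to threefold, unnoticed by sparse IgG or mappability correction.

Matched input measures bt/bc, so (test ChIP/test input)/(control ChIP/control input) isolates et/ec. Fisher's exact test on those counts assesses departure from one.

Depleted input can inflate this quotient, so inspect it for dips. Capture also includes nonspecific pull-down, notably at active promoters and highly expressed genes. Occupancy therefore requires an independent assay, or same-antibody enrichment vanishing in cells lacking the epitope.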